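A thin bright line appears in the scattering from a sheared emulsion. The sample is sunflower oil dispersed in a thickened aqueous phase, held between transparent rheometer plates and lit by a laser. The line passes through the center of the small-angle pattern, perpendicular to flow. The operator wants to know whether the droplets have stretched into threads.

Such lines arise when light scatters from elongated objects in the sample, or from the plates and optics themselves, even under crossed polarizers. Appearance alone cannot separate the two.

Record sample-free images at unchanged settings and at several lower-plate rotations, because a single image may miss the responsible patch of glass. If the line appears, clean or reposition the plate and remeasure. Before azimuthal analysis, mask remaining artifacts identically in all images, treating those pixels as missing. Consider threads only if every blank is clear and the line survives cleaning and reloading and follows shear reproducibly.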